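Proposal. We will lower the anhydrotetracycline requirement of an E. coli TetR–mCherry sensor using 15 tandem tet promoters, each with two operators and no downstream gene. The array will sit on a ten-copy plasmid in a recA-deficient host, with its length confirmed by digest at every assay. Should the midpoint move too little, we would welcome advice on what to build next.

Review. Repeat loss is the usual suspect, but your digests already cover it.

I would look instead at the choice of a functioning control element as a passive binding surface. Such DNA goes on doing its original job, which may conflict with holding the protein you want held. These promoters can still initiate transcription, possibly at TetR's expense. A small shift could persuade you that the cells contain too much repressor to titrate, or send you into building longer, less stable repeats.

Although the mechanism is unsettled, TetR is captured more effectively by operators on their own than by the same number in intact promoters. Make your fallback a 30-operator array with no sigma factor binding elements, varied 10–30 bp spacers and a downstream terminator. Compare it with the original and the empty backbone, adding lower inducer concentrations. Expect the midpoint to drop, at the price of more leak and less fold induction. Since the size of the gain can't be calculated beforehand, also budget for 10- and 20-operator versions in case it overshoots.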